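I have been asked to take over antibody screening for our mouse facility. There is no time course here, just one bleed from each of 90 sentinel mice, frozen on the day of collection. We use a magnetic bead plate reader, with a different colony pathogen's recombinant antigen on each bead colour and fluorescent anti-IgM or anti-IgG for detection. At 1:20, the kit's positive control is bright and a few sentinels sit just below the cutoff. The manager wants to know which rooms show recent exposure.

Recent exposure means scarce antibody, so the borderline mice matter most. These sera were frozen promptly and will still contain active complement, which probably deposits on bead-bound antibody and blocks the detection reagent. A different reader won't change that. Signals could be two- to tenfold low, enough to hide a weak response while the control stays bright. Further dilution might recover plentiful IgG, but it would thin out the little IgM I need to find. I should try heating and keep the dilution low.

1. I'll split strong, borderline and negative sera, adding known early and late bleeds if we have them. One portion gets 56°C for 30 minutes before dilution, once only, because more heat may damage IgM.
2. I'll run both portions together at 1:20, 1:40, 1:80 and 1:160, reading each isotype separately.
3. I'll divide heated by unheated median fluorescence. Ratios clearly above those of negatives suggest interference, as does unheated signal that climbs with dilution.
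4. I'll calculate the mean plus three standard deviations of about 25 known negatives for every antigen, isotype, treatment and dilution. Heating can lift background, so our old cutoff could condemn a clean room.
5. I'll choose whichever condition best separates weak positives from negatives, probably heated 1:20, and apply it to all 90 mice.

Heated signals should decline steadily with dilution, and uncoated beads should stay near background. To test the cause, I can add about 4 units of guinea pig complement per 240 µL of diluted, heated serum. Signal should drop, and reheating should restore IgG, though perhaps not IgM.

Laboratories have had mixed results with heating, so each antigen on my panel needs its own comparison. Where heating doesn't help, I'll omit it. Remaining negatives go to the manager as "not detected under these conditions."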